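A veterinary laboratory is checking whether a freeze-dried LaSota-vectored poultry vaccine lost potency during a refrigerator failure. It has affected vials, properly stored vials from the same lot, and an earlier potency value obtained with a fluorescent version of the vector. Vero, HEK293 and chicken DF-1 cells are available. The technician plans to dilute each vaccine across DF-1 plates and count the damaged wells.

The usual approach is to match the cells to the host species, but DF-1 cells may show no visible effect from LaSota. Good and spoiled vials could both appear inactive.

**1. Which cells should the technician use, and why?**

Adherent Vero cells in serum-free VP-SFM are the best starting point, because infection produces aggregates and breaks up the monolayer. HEK293 may show only scattered rounded cells, which are easily missed and lower the apparent titer. Success with the fluorescent version settles nothing, since visibility varies with construct and medium.

**2. How is the measurement made?**

Seed 15,000 Vero cells per well in 100 µL of VP-SFM supplemented with glutamine. The next day, reconstitute the vaccines and prepare tenfold dilutions containing 1 µg/mL TPCK-trypsin. Replace the medium with 100 µL of each dilution, using eight wells apiece. Include virus-free wells with equal trypsin, and use properly stored vaccine as the positive control. Incubate at 37°C. On days 4 and 7, mark wells with clumps or disruption that the virus-free wells lack.

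For these volumes and dilutions, log10(TCID50/mL) = x + S + 0.5. The last fully positive dilution is 10^−x, and S adds up the positive fractions from there onward, including that dilution. For example, fractions of 1, 0.5 and 0 starting at 10^−5 would give 10^7 TCID50/mL.

**3. When is an apparent loss believable?**

Compare both sets of vials together on triplicate plates. Expect variation of roughly a third, so small differences may be noise. To check the scoring, add 100 µL of Alamar blue diluted 1:10 in PBS, wait four hours, and subtract absorbance at 600 nm from that at 570 nm. Infected wells should read below every virus-free well. Support for this cell choice is narrow, so first confirm that the good vaccine gives clear, early damage and a titer at least as high as on the alternatives.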